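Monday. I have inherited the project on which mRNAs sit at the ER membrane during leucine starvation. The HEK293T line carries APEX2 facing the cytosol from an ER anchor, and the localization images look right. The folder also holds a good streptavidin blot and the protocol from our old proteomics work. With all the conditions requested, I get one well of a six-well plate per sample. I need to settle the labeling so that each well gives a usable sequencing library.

The amount of RNA recovered in these pulldowns is limited by probe concentration at the usual 0.5 mM. With plenty of dishes, the old biotin-phenol dose would be reasonable at the ER, but I have single wells. I'll use 5 mM biotin-aniline, which brings down more RNA while staying local. Biotin-phenol at 5 mM would give me a handsomer blot along with many more stray transcripts.

My bench sequence is 30 minutes of probe at 37°C, 10 seconds of 1 mM peroxide, and three quenches in 10 mM ascorbate, 10 mM azide and 5 mM Trolox. The probe alone should hardly bother the cells, but the full reaction is toxic. I'll extract at once, digest the DNA and bind to streptavidin.

Nobody should read 5 mM as a proven optimum, so I'll first run it beside 0.5 mM. By RT-qPCR, I want higher recovery of a secretory mRNA with no drop in its recovery relative to XIST.

I also need cytosolic APEX2 cells labeled the same way, since a no-peroxide sample cannot tell me what is enriched at the membrane.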